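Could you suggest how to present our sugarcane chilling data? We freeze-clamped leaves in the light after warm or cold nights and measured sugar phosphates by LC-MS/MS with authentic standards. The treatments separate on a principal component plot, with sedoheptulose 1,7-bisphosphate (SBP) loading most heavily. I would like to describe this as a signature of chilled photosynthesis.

First rerun the analysis without SBP. In maize, a relative of sugarcane, most measured SBP takes up no label from ¹³CO₂, which points to an idle pool or a lookalike compound that standards cannot uncover. Your crop may or may not share this trait. If the treatments still separate, present that result. If they merge, feed ¹³CO₂ to leaves from both treatments, sampling over an hour. Once labelling levels off and neighbouring intermediates are well labelled, multiply total SBP by the fraction carrying any label, corrected for natural abundance. Attribute only that portion to photosynthesis.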